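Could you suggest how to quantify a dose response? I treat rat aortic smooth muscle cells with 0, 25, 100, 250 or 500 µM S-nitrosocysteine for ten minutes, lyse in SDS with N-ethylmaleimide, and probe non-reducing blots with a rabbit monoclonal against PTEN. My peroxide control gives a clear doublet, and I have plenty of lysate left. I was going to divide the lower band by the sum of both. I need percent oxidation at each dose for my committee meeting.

Measure how much of the upper, reduced band disappears. S-nitrosocysteine can turn PTEN into an oxidized form that a monoclonal detects poorly, so the upper band fades with little gain below. The unseen protein is missing from both parts of your fraction, which makes oxidation read too low. Your peroxide doublet cannot rule this out, because the two agents may give different products.

1. Remove excess N-ethylmaleimide, then divide every lysate, including the zero dose, into three.
2. Add vehicle, 20 mM ascorbate or 20 mM DTT, and incubate for 30 minutes at 25°C in the dark. Check the ascorbate on a known S-nitrosothiol too.
3. Quench in non-reducing sample buffer containing 100 mM maleimide, and load matched aliquots on one gel.
4. Divide each reduced band by its lane's total-protein stain. Never normalize to summed PTEN, which can shrink with oxidation. Call the vehicle result R and the DTT result T.
5. Plot percent loss of reduced PTEN as 100 × (1 − R_dose/R_untreated). This is your main figure.
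6. Confirm that T is level across doses. A decline points to degradation, cell loss, irreversible oxidation or incomplete reduction. If recovery is complete, 100 × (1 − R/T) estimates percent reversible oxidation, including the basal amount.
7. Compare the reductants. Restoration by DTT alone supports a disulfide, whereas restoration by ascorbate suggests an S-nitrosothiol. DTT reverses both, and S-nitrosothiols readily react with thiols to give disulfides, so you need both treatments.

Tell your committee that these estimates are not calibrated to absolute occupancy and miss modifications that alter neither migration nor detection. The evidence is limited to one antibody and cell type, and epitope masking is an inference, with the cysteines unmapped. Your own lanes will test your antibody: if both bands resolve and their sum matches T at every dose, your original fraction is fine.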